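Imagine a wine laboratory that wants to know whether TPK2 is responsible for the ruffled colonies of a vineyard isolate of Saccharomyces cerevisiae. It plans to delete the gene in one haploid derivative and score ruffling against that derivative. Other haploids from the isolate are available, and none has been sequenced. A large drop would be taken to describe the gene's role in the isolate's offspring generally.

Start with what the subtraction contains. Let W be the score with all relevant genes working. Let deleting TPK2 lower it by d, a background mutation lower it by b, and their combination lower it by a further i.

A parent carrying that mutation scores W − b. Its knockout scores W − b − d − i. Their difference is d + i, so a matched control cancels b but leaves i. When b is small, the parent's appearance gives no warning.

In Heitman-lineage Σ1278b laboratory haploids, RIM15 loss is such a background defect: it changes little alone and enhances the weak smoothing from deleting TPK2. Whether vineyard yeast behaves likewise is an open question. If it does, a RIM15-defective derivative would exaggerate the role of TPK2.

Removing that part of i requires working RIM15. Sequence the whole gene, since a wild strain need not share the laboratory mutation. If it is intact, use the planned derivative. If it is disrupted, choose an intact sibling, delete TPK2 there, and compare that pair at the same ploidy and mating type.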